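Dear student,

Anyone trained on E. coli would assume that a bacterium unable to make diaminopimelate, a component of its wall, can simply be fed it. In Vibrio natriegens, that approach produces no mutants. The compound is there in the medium, but possibly never gets into the cells.

Protein chemists can be similarly disappointed. They give trypsin all night at room temperature to digest protein aggregated on beads, yet identify fewer proteins than with a short, hot method. Perhaps the aggregates' interiors remain out of reach. In each case, a generous supply may count for little without access.

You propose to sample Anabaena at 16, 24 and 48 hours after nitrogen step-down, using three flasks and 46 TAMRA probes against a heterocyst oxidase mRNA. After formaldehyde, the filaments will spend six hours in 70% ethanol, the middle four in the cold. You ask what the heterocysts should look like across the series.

Your measurement also relies on something getting in, and will read low wherever it can't. For the nutrient or trypsin, substitute your probes, and for the membrane or aggregate, the heterocyst envelope. Once that is complete, cells containing the message may look empty, and you might decide that the last harvest is pointless.

The analogies take us only that far. What is known of Anabaena is that labeling holds until about 20 hours and then lapses temporarily. Expect signal at 16 hours, none at 24, and signal in mature heterocysts at 48, allowing for strain differences. The envelope probably grows more porous with age.

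So please keep the final harvest, and test the blank sample with a ribosomal RNA probe before claiming a pause in expression. Resist explaining late positives as a new crop of proheterocysts. Identify mature cells by their weak pigment fluorescence and thick envelopes, then count how many of them label.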